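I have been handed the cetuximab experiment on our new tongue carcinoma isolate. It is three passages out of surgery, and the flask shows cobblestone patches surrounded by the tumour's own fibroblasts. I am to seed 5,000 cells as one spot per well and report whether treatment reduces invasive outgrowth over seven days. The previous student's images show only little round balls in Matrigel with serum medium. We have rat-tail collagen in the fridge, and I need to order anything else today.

Densely seeded tumour fibroblasts tug on collagen I and can collapse a gel in roughly five days. If I added ours, I could lose wells or credit cetuximab with shrinkage caused by contraction. I will keep the matrix at 4 mg/mL Matrigel with nothing added, and get outgrowth by changing the feed. That means ordering complete Endothelial Cell Growth Medium 2 and combining it 1:1 with filtered, conditioned medium from our fibroblasts. Few isolates have been tried this way, so I will watch drug-free wells for retraction through day seven.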